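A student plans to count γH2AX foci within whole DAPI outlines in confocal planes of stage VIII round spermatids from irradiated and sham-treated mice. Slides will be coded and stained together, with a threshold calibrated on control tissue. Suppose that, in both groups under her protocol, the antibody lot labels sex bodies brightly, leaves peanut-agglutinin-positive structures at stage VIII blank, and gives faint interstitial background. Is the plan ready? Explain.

Model answer: Observer bias is the usual objection to focus counting, but coding the slides deals with it.

A subtler issue is that an outline can collect light from an adjoining structure, provided that the structure is labelled. In spermatids, anti-γH2AX may bind the acrosome and add false foci at the nuclear edge. The effect is unproven and reports from different labs conflict, so it should be checked locally against an acrosome marker.

That information is already given. Peanut agglutinin marks acrosomes, and this antibody leaves them unstained at the stage being scored. There is therefore no acrosomal signal to enter the outline, and masking would only discard chromatin.

The plan is ready. She should count foci throughout each DAPI outline, apply the same threshold to both groups, and compare per-animal results.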